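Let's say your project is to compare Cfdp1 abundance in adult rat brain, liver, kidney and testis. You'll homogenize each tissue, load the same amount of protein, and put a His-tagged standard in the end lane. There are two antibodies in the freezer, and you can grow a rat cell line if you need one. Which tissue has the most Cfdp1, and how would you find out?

Most of you would find the strong band beside the standard, see it again with the second antibody, and start ranking tissues. With Cfdp1, two antibodies do give a signal there, around 50 kDa. Yet in mouse cells, the band that weakens on knockdown is around 45 kDa. The upper one is most likely cross-reaction. Bear in mind that we're leaning on a single knockdown line and blots that weren't quantified, so test it in rat.

Here's how. Knock down Cfdp1 in your rat cells and show that the RNA has dropped. Partial depletion can be enough. Load control and knockdown lysates equally, and stain for total protein, since your housekeeping genes might move too. Probe with antibodies against unrelated parts of Cfdp1, getting another if necessary. Now go through every band, even the unimpressive ones, and ask which weakens with all the antibodies.

Put those lysates beside your tissues, and add untagged recombinant protein to judge position. If the 50 kDa band holds steady while the lower one falls, set it aside as probably off-target and rank your tissues by the lower one.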